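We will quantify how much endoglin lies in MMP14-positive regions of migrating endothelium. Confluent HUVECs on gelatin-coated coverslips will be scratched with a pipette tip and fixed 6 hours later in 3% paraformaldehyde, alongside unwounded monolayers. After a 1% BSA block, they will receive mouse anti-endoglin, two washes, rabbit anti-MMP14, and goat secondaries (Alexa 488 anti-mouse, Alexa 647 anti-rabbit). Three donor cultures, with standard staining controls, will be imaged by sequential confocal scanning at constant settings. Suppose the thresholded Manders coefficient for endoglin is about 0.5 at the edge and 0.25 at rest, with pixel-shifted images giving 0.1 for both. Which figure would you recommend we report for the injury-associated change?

The coefficient gives the fraction of above-threshold endoglin signal lying in MMP14-positive pixels, so it can rise simply because MMP14 covers more of the cell. Explaining a doubling that way would require roughly twice the coverage, which should also raise the shifted value. That value is 0.1 in both conditions, so this explanation fails, provided the shifts stay within cell outlines. The shared background does cancel in a difference, but not in a ratio: the raw values give twofold, while the background-subtracted values give about 2.7-fold.

Antibody access is a second difference between the conditions. Without detergent, staining is mainly of the surface, and antibodies may reach beneath cells at a wound more easily than beneath an intact monolayer. To account for the entire change, a hidden basal pool as large as the visible one would need an overlap near 0.75 at rest. Exposing such a pool should also increase MMP14 coverage at the edge, which the equal shifted values argue against. Fixed HUVEC junctions are also imperfect barriers. Some contribution is possible, but it is unlikely to dominate, and a z-stack showing basal staining at rest would check it.

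Finally, thin lamellae and ruffles superimpose membranes within one optical section, which shifting does not fully model. Resting HUVECs are also very flat away from the nucleus, so much of this is shared, although it limits the claim to shared regions at confocal resolution.

The recommended figure is an increase of about 0.25, or 25 percentage points, from 25% of endoglin signal in MMP14-positive regions at rest to 50% at the wound edge. It should be reported for each donor with the 0.1 baseline alongside, giving excess overlaps of 0.15 and 0.40. It describes antibody-accessible endoglin and does not establish binding or cleavage.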